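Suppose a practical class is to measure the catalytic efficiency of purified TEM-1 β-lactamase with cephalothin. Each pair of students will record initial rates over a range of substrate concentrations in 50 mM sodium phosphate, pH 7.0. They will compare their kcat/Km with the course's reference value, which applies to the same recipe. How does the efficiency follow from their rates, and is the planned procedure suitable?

At steady state, substrate binding and turnover give v = kcat[E][S]/(Km + [S]), where [E] is total enzyme. At low substrate this becomes v ≈ (kcat/Km)[E][S], so the efficiency is the initial slope of the saturation curve divided by [E].

If a buffer component B competes for free enzyme, Km is multiplied by (1 + [B]/Ki), and the measured efficiency falls by that factor. This matters for KPC-2, which phosphate inhibits at pH 7 with an apparent Ki of roughly 7 mM. Substrate kinetics for that enzyme are better started in dilute HEPES with NaCl.

The class, however, is using TEM-1. Its cephalothin efficiency barely differs between 10 and 50 mM phosphate, so there is no comparable loss to recover. Moving to HEPES with salt would roughly double its Km and spoil the match with the reference conditions.

The students should therefore keep the 50 mM phosphate, fit their rates to the first equation, divide kcat by Km and report the result with the buffer composition.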